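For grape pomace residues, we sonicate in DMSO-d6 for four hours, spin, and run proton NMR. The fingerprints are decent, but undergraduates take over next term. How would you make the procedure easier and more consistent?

I'd replace the long sonication with a heated shaker. Baths warm up and vary with position and water level, so that's probably your least reproducible step.

Freeze-dry, mill and sieve the pomace in batches yourself, since moisture and the seed to skin ratio both matter. Students then weigh 50 mg into a 2 mL screw-cap tube, add 1.0 mL of DMSO-d6, and shake for an hour at 40 °C and 1,000 rpm. They spin for ten minutes at about 15,000 g and transfer 600 µL. Keep the centrifuge at room temperature, because DMSO freezes just below it.

Treat those conditions as a starting point, and compare 30, 60 and 120 minutes against your current method in triplicate. Take the shortest that gives the same fingerprint. Without a shaker, try overnight rotation at room temperature. If sonication proves necessary, fix the rack position, water level and temperature.

Supply the solvent in small, tightly capped portions with an internal standard such as DSS-d6 already added. Save one automated NMR experiment with fixed temperature, scans and relaxation delay, and keep the wait before acquisition consistent.

Most usefully, set aside a large, well-mixed reference batch in the freezer. Include it and a blank in every run, and have each student reproduce its spectrum three times before starting real samples.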